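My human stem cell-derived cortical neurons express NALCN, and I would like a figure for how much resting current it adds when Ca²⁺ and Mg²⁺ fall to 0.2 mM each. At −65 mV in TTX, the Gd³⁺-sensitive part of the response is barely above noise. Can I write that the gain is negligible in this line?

Not yet. Low divalents may also recruit a Gd³⁺-sensitive outward current that conceals NALCN near rest, though this needs checking in human cells. Step from −100 to −50 mV in TTX without leak subtraction. At each voltage, take the low-minus-normal current and subtract its counterpart in Gd³⁺. Reversal well below 0 mV indicates masking. In that case, multiply the −100 mV difference, which should be least contaminated, by 0.65 to match your resting driving force. This approximation is no ceiling: if hyperpolarization reduces NALCN conductance, as it can in cell lines, it will run low.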